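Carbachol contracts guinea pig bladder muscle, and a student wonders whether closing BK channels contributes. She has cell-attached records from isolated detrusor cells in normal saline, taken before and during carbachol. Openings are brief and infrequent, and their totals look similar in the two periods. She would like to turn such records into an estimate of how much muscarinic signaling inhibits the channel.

Let resting activity be B, expressed as NPo = Σ(j × t_j)/T, with t_j the time that j channels are open and T the total time. Carbachol releases calcium, multiplying activity by a gain G. Any inhibitory signal leaves a surviving fraction S. In this simplified picture she observes B × G × S.

Dividing by baseline yields only G × S, so unchanged activity could mean either no effect or strong inhibition balanced by activation. To recover S, she must make G equal one.

She should therefore raise calcium first, using 1 µM ionomycin in a bath with 1.8 mM calcium, wait for steady activity P, and apply carbachol without withdrawing ionomycin. If calcium rises no further, the new activity is Q = P × S, and inhibition equals 1 − Q/P. Because P exceeds B, a decrease also becomes easier to count. Chelation could remove G too, but it would reduce openings and might disable calcium-dependent enzymes responsible for S.

The approach has only narrow support, from vascular cells. For detrusor she should verify steady calcium by imaging, measure rundown with vehicle, and watch unitary current for voltage drift. Her estimate will not establish how large inhibition is during normal contraction.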